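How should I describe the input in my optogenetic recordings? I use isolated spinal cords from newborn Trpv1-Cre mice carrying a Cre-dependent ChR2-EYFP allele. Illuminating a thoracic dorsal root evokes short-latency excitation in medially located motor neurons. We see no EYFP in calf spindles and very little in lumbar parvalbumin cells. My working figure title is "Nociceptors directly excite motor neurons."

You may be stimulating muscle spindle afferents. Trpv1-Cre recombines before birth in some proprioceptors that innervate back muscles and contact the median motor column, which is where your electrode appears to be. They keep making ChR2 after Trpv1 turns off.

Calf spindles cannot exclude this because limb proprioceptors follow a different molecular program. Sparse lumbar labeling is also expected, as back-type cells account for roughly one in ten proprioceptors at L3-L4, against six in ten mid-thoracically.

Use your EYFP to map the relevant pathway. Measure the labeled fraction of parvalbumin/Runx3 neurons separately at T6-T9 and L3-L4. Look for EYFP in VGLUT1-positive spindle and tendon organ endings in erector spinae. Then stain cord for ChAT and count EYFP/VGLUT1 boutons on motor neuron cell bodies and proximal dendrites. Include your recorded segment and lumbar sections, where median and lateral columns can be compared directly.

Labeled back endings and median column boutons would make proprioceptors a strong candidate, although anatomy alone cannot identify the source of your current. Meanwhile, write "Trpv1-lineage afferents" in the title.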